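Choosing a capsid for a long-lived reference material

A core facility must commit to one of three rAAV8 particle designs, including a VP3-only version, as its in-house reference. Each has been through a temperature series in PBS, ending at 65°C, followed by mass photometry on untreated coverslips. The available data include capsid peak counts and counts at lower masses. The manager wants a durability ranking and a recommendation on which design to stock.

Most people would first rank the designs by the share of counts under 2 MDa, after subtracting buffer or an unheated sample. That can select the stickiest design instead of the most durable one.

Much of this signal can accompany intact capsids binding and unbinding, which buffer alone never shows. Expect a little under half of capsid events to be departures before heating. Past about 60°C, departures become rare for particles with VP1/VP2, and their background drops. VP3-only particles go on departing and appear more broken, despite melting at about the same temperature.

Build the ranking as follows.

1. Display positive and negative masses for each design at each temperature, including its own unheated control.
2. Obtain U = unbinding/(binding + unbinding) from matching capsid windows on either side of zero. A fall from near 0.5 toward zero marks the onset of sticking.
3. Compare the −2 to 0 MDa and 0 to 2 MDa totals. If both track U, keep them out of the score. Subtracting the negative side is not a quantitative fix.
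4. Penalize fragmentation only when sedimentation velocity at 230 and 260 nm confirms slower material. Treat the counts as background if it finds none, and as unassigned if untested.
5. Run paired samples with and without nuclease to identify free genomes and reveal ejected DNA still tethered to capsids.
6. Determine empty/(empty + full), using the mean plus three standard deviations of a verified full-only control as the detection threshold. Selective loss of full particles can mimic ejection, so use verified empty-free stock or follow both populations against spiked pBR322 on APTES-coated glass.
7. Compare absorbance before and after gentle centrifugation to catch large aggregates.

Recommend the design with the least confirmed damage and loss. The contact mechanism is inferred, so repeat these checks if the buffer, serotype or coating changes.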